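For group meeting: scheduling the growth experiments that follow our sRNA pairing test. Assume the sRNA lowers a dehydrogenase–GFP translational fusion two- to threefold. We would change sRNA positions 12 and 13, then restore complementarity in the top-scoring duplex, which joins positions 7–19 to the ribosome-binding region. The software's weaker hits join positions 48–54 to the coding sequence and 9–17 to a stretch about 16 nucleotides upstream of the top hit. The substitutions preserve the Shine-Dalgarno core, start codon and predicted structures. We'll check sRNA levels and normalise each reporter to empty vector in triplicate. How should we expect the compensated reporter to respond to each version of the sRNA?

What would the usual result be? The mutant sRNA would repress the compensated reporter, and the wild-type sRNA would not. That assumes the reporter has lost its only good site for the wild-type sequence. Has it?

I first look at the hit using positions 48 to 54. The substitutions don't touch it, so it should contribute equally with both sRNAs. It is also short and in the coding sequence, so I give it little weight. What about abundance, folding or basal translation? The level checks, preserved structures and normalisation cover those reasonably well.

The hit using positions 9 to 17 is different. It includes 12 and 13, so the same seed has two possible landing sites. Mutating the sRNA damages both pairings. Compensating the reporter repairs only one, and the upstream site still matches the wild-type sRNA.

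Could that site repress alone? It lies only about 16 nucleotides upstream, probably within or beside the stretch the initiating ribosome covers. Nine base pairs can be enough for an sRNA, and a weaker score doesn't mean it goes unused. So the compensated reporter may offer each sRNA its own working site.

I therefore expect the mutant sRNA to repress the compensated reporter, perhaps less than the original two- to threefold if both sites normally contribute. I also think it more likely than not that the wild-type sRNA will still repress it, partly or almost fully. That is an inference from position, but such a result would not disprove direct pairing.

I would build one more reporter now, with compensatory changes at both sites. It should respond to the mutant sRNA and largely escape the wild type. I would schedule the growth experiments after that result.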